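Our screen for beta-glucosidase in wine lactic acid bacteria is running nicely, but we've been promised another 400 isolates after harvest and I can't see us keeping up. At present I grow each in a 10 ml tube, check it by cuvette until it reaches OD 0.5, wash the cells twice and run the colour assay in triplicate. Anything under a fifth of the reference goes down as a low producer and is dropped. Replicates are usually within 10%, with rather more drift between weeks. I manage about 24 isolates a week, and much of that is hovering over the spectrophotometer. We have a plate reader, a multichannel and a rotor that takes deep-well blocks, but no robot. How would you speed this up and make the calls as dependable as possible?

I would move everything into deep-well blocks and stop catching each culture at OD 0.5. Harvest at a fixed time, divide activity by the OD of the washed cells, and keep your tube method for confirming the best isolates. Two or three sets of about 80 a fortnight should clear the first pass in about a month.

Make glycerol master plates, with the reference in four scattered positions, a known low producer and uninoculated wells to reveal cross-contamination. Grow precultures to stationary phase to even out the inoculum, then transfer about 2% into 1 ml of your usual medium in duplicate blocks and incubate them sealed and static. Put slow growers such as Oenococcus in their own blocks with a later harvest.

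Spin at around 3,000 g for 10 minutes, wash twice and resuspend in assay buffer. Transfer to a clear plate, read OD600 within the reader's linear range, and add substrate with the multichannel. Assuming you use p-nitrophenyl glucoside, stop with sodium carbonate while colour is still rising linearly, spin, and read the supernatant at 405 nm against a substrate blank.

Express activity per OD as a percentage of the reference on the same plate, which should cancel much of the weekly drift. One batch of medium and frozen substrate aliquots will help too. Since your replicates already agree well, single wells from two cultures grown on different days will tell you more than triplicates from one. Drop isolates only when both fall below about 15%, and retest those between 15 and 25%, those with conflicting results and those that grew poorly.

The main risk is that activity per cell changes with growth phase. Before the new isolates arrive, run 24 you have already scored, including several near the cutoff, at two or three harvest times, and choose the time that best reproduces your calls. If none does, sample the blocks on the plate reader and harvest in early and late groups.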